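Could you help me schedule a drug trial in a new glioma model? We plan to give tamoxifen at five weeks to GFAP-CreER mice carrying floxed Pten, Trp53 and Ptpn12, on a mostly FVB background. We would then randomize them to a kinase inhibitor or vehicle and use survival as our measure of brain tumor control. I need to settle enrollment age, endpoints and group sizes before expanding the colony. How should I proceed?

The usual approach is to borrow timing and endpoints from the Pten/Trp53 cross, but that assumes the added deletion leaves glioma as the disease limiting survival. One GFAP-CreER line also reaches rare skin endothelial cells. It gives no cutaneous vascular lesions with the double deletion, yet your triple deletion gives angiosarcoma in nearly all mice. Your survival curves could therefore reflect vascular tumors.

Map the driver before expanding. Give reporter mice your tamoxifen schedule, keeping uninduced and Cre-negative controls. Stain skin and brain for CD31, locate the vessels, and search them deliberately for reporter across several sites and animals. Confirm with confocal stacks that each labeled cell is endothelial. Even a few, absent from Cre-negative tissue, identify a possible tumor source, although the genes deleted decide whether tumors form.

Next, follow a small triple-mutant pilot, recording dark skin lesions and the reason for each euthanasia. Examine the brain and internal sites, including the mediastinum, at necropsy. Set enrollment age and group sizes from that pilot if glioma determines survival. If angiosarcoma does, change the targeting strategy before testing the drug.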